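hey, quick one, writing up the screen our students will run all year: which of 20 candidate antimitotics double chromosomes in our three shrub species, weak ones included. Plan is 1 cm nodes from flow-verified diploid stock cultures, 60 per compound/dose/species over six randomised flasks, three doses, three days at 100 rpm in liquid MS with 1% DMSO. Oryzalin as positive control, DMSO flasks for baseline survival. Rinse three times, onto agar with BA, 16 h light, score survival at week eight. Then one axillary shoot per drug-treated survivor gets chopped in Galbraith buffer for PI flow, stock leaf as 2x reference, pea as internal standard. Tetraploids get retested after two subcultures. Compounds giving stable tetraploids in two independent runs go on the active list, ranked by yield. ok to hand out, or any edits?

Propidium iodide flow reports DNA per nucleus, so it can identify a doubled shoot without revealing what doubled it. Diploid nuclei in G2, or endoreduplicated ones, sit at the tetraploid position, but a remaining diploid peak distinguishes those samples. Shrub phenolics can reduce staining, although the pea internal standard makes a twofold misreading unlikely. Chimeras could pass initially, and retesting after two subcultures reasonably covers that. Sampling one shoot per survivor misses some events, but does so consistently enough for a screen.

The remaining source of tetraploids is culture itself. Wounding, liquid shaking and regrowth on BA can occasionally produce doubled shoots, or release small polyploid sectors that stock testing missed. Axillary origin makes this uncommon, but adventitious shoots arising near a node can be mistaken for axillary ones. Such plants would be real, stable tetraploids and would pass the retest. Because the DMSO flasks are scored only for survival, their frequency is never measured. Oryzalin shows that doubling can be detected, but says nothing about what an inactive compound would yield.

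That matters when weak compounds count. Each candidate receives 540 nodes per run across doses and species. As a rough illustration, 300 survivors and a background of 0.5 percent would give an inert compound nearly an 80 percent chance of at least one tetraploid per run, and about a 60 percent chance of passing twice. The true background may be far lower, but this design cannot establish that.

False entries at the weak end of the list are a clear enough risk to justify two linked edits before handing this out. First, put DMSO survivors through identical shoot sampling, flow and retesting in every species and run, accumulating at least as many as each compound contributes. Second, call a compound active only when its stable tetraploid frequency per shoot tested convincingly exceeds that species' DMSO frequency across both runs. Strong hits will very probably stand either way.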